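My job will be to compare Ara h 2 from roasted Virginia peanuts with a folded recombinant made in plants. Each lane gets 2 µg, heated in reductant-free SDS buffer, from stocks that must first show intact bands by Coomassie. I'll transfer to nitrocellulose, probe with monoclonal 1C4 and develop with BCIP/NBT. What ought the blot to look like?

Degradation during roasting is the obvious fear, but the Coomassie requirement excludes a degraded stock. I'm less comfortable assuming that one recognition site is equally available in material from two origins. Where it isn't, part of what is present simply goes unreported. Genome software tuned to dispersed repeats and short motifs does this, passing over long tandem arrays while returning a respectable total.

Here the narrow search is 1C4, and the form it is known to pass over is non-reduced natural Ara h 2 from roasted peanuts. I couldn't have deduced that, and it remains unexplained. I should expect a recombinant band and quite possibly nothing beside it, which I might mistake for absent or misfolded peanut protein.

The natural sample needs reducing, however tempting it is to protect its disulfides. I'll bring both stocks to 75 mM DTT in sample buffer and heat at 95 °C for 10 minutes. Then I'll look for the natural doublet near 16–18 kDa, without treating band intensities as relative amounts.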